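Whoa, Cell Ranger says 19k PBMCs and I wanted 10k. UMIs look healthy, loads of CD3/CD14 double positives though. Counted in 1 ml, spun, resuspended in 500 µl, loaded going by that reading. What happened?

You loaded about twice what you intended. Halving the volume after counting doubled the concentration, and a little loss in the spin gives you 19k. The CD3/CD14 cells are mostly T cell and monocyte doublets. Expect roughly 15% doublets overall on standard Next GEM, or half that on GEM-X.

The run should be usable. Check that the barcode rank plot has a clear knee, run scDblFinder, then recluster and drop any remaining mixed-lineage clusters. A UMI ceiling alone will miss many doublets, and some same-type pairs will remain regardless. With healthy UMIs, you probably don't need extra sequencing.

Next time, count twice after the final resuspension, aiming for 700 to 1,200 cells/µl on Next GEM, and load from that reading.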